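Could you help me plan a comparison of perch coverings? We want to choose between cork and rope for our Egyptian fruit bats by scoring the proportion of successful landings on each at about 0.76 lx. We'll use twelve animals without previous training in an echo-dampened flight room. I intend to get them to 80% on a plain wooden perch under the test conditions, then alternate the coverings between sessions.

I would change the beginning: teach the wooden perch at 28 lx. Sonar and nocturnal habits notwithstanding, novices at 0.76 lx fall short of your target even given around a hundred tries. Those with a good grounding in the light return to it quickly once the room is dimmed.

First, work at 28 lx until each bat manages 80% or more on two days back to back. Next, allow roughly 90 additional lit flights, as whether you can safely omit them is an open question. Then retrain on the same perch at 0.76 lx until it meets that standard again. Your baseline should be near four successes in five.

Make the coverings as sleeves for that one perch, so that you never have to swap stands. The bats fly to a remembered place, and in such low light a 15 cm change of position brings success down to around half, which could swamp any difference between cork and rope. Start alternating the sleeves, in balanced order, once each bat has requalified in dim light.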